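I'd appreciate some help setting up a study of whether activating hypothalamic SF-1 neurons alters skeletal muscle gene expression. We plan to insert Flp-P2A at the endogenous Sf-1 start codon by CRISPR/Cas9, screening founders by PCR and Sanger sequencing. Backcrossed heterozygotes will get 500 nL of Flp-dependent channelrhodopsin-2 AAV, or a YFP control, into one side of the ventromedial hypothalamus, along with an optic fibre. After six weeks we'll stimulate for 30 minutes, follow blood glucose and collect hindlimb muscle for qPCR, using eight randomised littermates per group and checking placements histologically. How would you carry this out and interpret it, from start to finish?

Let's begin with the knock-in. Could Flp label the wrong neurons? They would need both adult Flp expression and exposure to virus. Brain SF-1 is essentially confined to the ventromedial hypothalamus, so substantial mistargeting is unlikely, even if 500 nL spreads beyond it. P2A leaves an extra proline on SF-1, and the insertion could reduce its expression, but both groups share that allele.

The light also heats tissue, while tethering and handling raise catecholamines and glucose. With modest pulsed light, habituation and identically illuminated YFP controls, these should not create a group difference.

We would use thermostable FlpO, sequence both junctions and the insert, backcross, and confirm that viral labelling overlaps SF-1 and is absent in Flp-negative mice. We would then inject matched Flp-dependent vectors slowly, place the fibre just above the nucleus and wait six weeks. After a standardised short fast, reasonable starting settings are 473 nm, 20 Hz, 5 ms pulses and a few milliwatts for 30 minutes. We would measure glucose before, during and afterwards, then freeze the same muscle at a fixed time, perhaps an hour later, to let transcripts accumulate. Finally, we would check placement and Fos, and measure targets such as Ppargc1a and Nr4a3 against stable reference genes.

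A difference from YFP controls would show that activating SF-1 neurons alters muscle gene expression. It would not distinguish sympathetic, hormonal or movement-driven routes, so we would record activity too. A null result with confirmed activation would apply to those genes at that time.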